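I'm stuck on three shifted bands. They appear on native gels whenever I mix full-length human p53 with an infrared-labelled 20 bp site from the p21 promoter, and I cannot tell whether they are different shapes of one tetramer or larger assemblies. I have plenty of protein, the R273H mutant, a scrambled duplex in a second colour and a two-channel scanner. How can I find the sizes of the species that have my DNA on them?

Native mobility mixes size with shape and charge, so fix the complexes lightly and follow your probe on an SDS gel. You might expect the detergent to free all the DNA, given how poorly glutaraldehyde reacts with duplexes. In practice, probe stays with the fixed p53 and makes its ladder fluorescent.

Combine 2 µg protein with 100 ng of each duplex in 50 µl for 15 minutes at 25°C. Add fresh glutaraldehyde to 0.025%, wait 20 minutes, and add SDS sample buffer without boiling. Use a 4–12% MOPS gel at 150 V and 4°C for roughly 3.5 hours. Record both channels, then stain the protein and align the pictures.

Look for your p21 probe at about 260 kDa, which is one tetramer, and in progressively weaker bands every 200–250 kDa above it. Unbound probe may run off the end. Scrambled DNA can also mark the single tetramer, so assess specificity from the competition and the larger species. R273H and protein alone should give ladders lacking dye.

This identifies which sizes carry DNA, but it does not establish duplex number, geometry or affinity. Compare with your native gels, and use electron microscopy if the arrangement matters.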